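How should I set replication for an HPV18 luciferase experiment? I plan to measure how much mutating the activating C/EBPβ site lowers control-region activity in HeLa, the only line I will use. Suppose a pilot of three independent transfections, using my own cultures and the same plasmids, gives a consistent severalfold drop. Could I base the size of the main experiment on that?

Your pilot would come from the very cultures you will use, which settles the choice of host. Trouble arises when people borrow an effect size from other cells: this mutation costs about fourfold in HeLa but little or nothing in C33A. Findings also vary by laboratory, so a local check is needed, and your pilot supplies it. Once your HeLa cells reveal the site, a second line is unnecessary. Put the mean and standard deviation of the log mutant-to-wild-type ratios into a paired power calculation, allow a margin for the small pilot, and proceed in HeLa alone.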